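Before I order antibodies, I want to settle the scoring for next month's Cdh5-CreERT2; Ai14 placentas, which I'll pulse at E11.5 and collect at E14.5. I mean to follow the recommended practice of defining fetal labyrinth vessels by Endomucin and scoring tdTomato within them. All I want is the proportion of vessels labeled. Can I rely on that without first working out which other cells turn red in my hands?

Yes, because that definition doesn't depend on the reporter being specific. An E10.5 pulse labels sinusoidal giant cells and SynT-I by E12.5, putting red around maternal spaces. My later schedule may differ, but Endomucin is the right basis whether trophoblast is labeled or simply unchecked.

To count red linings alone, I would need an MCT1 and Endomucin co-stain showing well-labeled endothelium and unlabeled MCT1-positive cells. I don't need that shortcut. I'll order goat anti-Endomucin, use it at 1:200, set background with pulsed Cre-negative littermates and score as planned.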